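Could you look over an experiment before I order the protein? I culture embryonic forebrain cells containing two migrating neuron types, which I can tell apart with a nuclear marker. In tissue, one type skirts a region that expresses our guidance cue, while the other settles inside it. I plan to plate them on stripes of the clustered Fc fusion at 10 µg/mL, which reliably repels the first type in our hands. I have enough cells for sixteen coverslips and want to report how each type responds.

Order enough to coat at 50 µg/mL as well. Holding cells on a stripe can take more protein than repelling them, so your settling neurons could look indifferent at 10 µg/mL even while their neighbors respond clearly.

Divide the coverslips among four conditions: both doses, and an Fc-only control for each, matched in molarity and clustering antibody. As a starting point, borrow the EphB1-Fc recipe, which pairs 10 µg/mL protein with 30 µg/mL fluorescent anti-human IgG, and 50 with 80. The best amounts for your cue will need checking.

Fix after two days and count the somata of each type separately. Divide by the area on or off the stripes to get densities, then calculate D_on/(D_on + D_off). Keep the dose that resolves both responses while controls stay near 0.5, which means no preference.

If the settling neurons remain evenly spread, compare a downstream signal on and off the stripes. A difference justifies trying more protein. If they accumulate, film them before claiming arrest, because attraction or adhesion could give the same picture.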